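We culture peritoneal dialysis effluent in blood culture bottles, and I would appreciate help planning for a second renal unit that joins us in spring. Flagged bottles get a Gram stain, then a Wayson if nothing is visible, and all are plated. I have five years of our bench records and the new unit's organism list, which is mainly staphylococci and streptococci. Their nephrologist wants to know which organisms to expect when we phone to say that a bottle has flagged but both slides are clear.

Build the forecast from how often each organism group gets past each of your stains. The unit's list alone will not do, because an organism that is ten times rarer but thirty times more likely to be missed will turn up three times as often behind clear slides.

First, join the initial Gram reading, Wayson reading and culture result for every flagged effluent bottle, leaving out control samples. Take the reading written down at the time. A Gram report corrected after Wayson would hide a miss.

Second, sort the isolates into coagulase-negative staphylococci, other Gram-positive cocci, Gram-negatives, Candida albicans, other yeasts and the rest. Within each group, let G be the number visible on Gram, W the number first found by Wayson, and M the number found only on plates.

Third, calculate W/(W+M) to see how well Wayson rescues that group, M/(G+W+M) for its double-miss rate, and M divided by all double misses for its current share. Keeping the groups apart matters most, since a pooled rate would just hand you back the original list.

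Fourth, multiply each double-miss rate by that group's prevalence at the new unit, and scale the products to add to 100%. This is your forecast among bottles that grow. Report separately how often nothing grows.

Finally, reconcile the records. Rescued, missed and no-growth bottles must account for every eligible bottle with a clear first slide. If the confidence intervals cannot separate the leading groups, pool more years or say that the ranking is unsettled.

Watch the yeasts particularly. In adult blood cultures they can make up about half of what both stains miss, mostly as C. albicans. Support for that figure is limited even for blood, and effluent may behave differently, so quote your own result. Until then, advise the nephrologist that clear slides do not rule out yeast.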